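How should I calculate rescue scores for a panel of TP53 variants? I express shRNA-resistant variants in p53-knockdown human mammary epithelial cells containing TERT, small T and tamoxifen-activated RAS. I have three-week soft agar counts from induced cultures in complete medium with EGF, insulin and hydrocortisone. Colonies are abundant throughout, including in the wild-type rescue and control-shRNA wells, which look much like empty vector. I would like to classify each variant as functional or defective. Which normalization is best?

A reasonable score is (empty-vector count − variant count) ÷ (empty-vector count − wild-type count), but your denominator is close to zero. Any ranking from these plates will be mostly noise. You first need conditions in which functional p53 suppresses colonies.

The likely obstacle is the uninterrupted supply of EGF, insulin and hydrocortisone, which can let these cells grow regardless of p53. Delaying the supplements can bring that background down. Pilot this with control shRNA, empty vector and wild-type rescue:

1. Expand the cells in complete medium with RAS off, and wash them in medium lacking the supplements.
2. Plate in 0.35% agar above a 0.6% base. Include inducer and exclude all three supplements in both layers and the liquid on top.
3. Maintain those conditions for three days.
4. On day 3, feed normal complete medium with inducer. Match volumes across wells, since the final supplement level is approximately feed concentration × feed volume ÷ total well volume.
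5. Repeat that feed every two to three days and count near week three.

Include uninduced wells and your original feeding schedule. Use adherent cultures to verify RAS activation without supplements and to compare survival. If control-shRNA colonies remain numerous, look for serum or pituitary extract and lengthen the withdrawal. If even empty-vector cells fail, check viability and reduce it. If control shRNA suppresses growth but wild-type rescue does not, check the rescue construct's expression.

The pilot matters because this approach rests on knockdown in one mammary system, and three days is not a proven optimum.

Once wild type and empty vector separate reproducibly, rerun the panel and apply the formula within each biological replicate. Scores near one indicate wild-type-like activity, and scores near zero indicate no rescue. These classifications describe colony suppression after transient supplement deprivation, which may reflect stress tolerance as well as anchorage independence.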